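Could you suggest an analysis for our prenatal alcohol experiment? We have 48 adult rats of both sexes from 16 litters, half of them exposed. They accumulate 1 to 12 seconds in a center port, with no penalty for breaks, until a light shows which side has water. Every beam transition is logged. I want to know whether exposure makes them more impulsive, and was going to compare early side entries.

Score the responses your rats start and cancel as a main outcome, alongside those early side entries. Pulling out and returning takes little effort, happens several times as often, and can reveal an exposure effect that completed responses miss.

Label every center exit before the light. If the rat quickly returns without visiting a side, it is a premature initiation. If it enters a side before the light, it is a false alarm. With exposure labels hidden, inspect exit durations and choose cutoffs for beam flicker and wandering off. Check video if you have it, because harsh filtering deletes real initiations.

Drop any correction trials, then calculate both counts per trial for each rat, keeping repeats within a trial. Fix a boundary between short and long holds now, perhaps four seconds, since differences may emerge mainly during long waits. Test exposure, hold length and their interaction, accounting for sex, litter and repeated measures. Check for extreme rats, and compare completed trials and mean reaction times.

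Report both outcomes. Separating impulsivity from hyperactivity would take an independent activity measure.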